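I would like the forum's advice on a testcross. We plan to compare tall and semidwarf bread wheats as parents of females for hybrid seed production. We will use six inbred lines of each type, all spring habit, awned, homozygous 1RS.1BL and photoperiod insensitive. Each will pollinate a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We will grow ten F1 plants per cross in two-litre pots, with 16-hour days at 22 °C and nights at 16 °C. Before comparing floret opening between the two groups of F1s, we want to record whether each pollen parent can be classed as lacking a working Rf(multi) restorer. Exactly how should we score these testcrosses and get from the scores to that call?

We should expect sterility, because Rf(multi) lies on 1BS, the arm that 1RS replaces in both parents. The obvious score is therefore seed set under bags, but could an empty ear mislead us?

Our temperatures and long days give little reason for stress sterility, and spring habit removes any vernalization problem. Semidwarfing can reduce anther extrusion, but that would not prevent selfing inside the floret. Breathable bags should be harmless at 22 °C, and examining pollen gives us an independent reading. Restorers elsewhere in the genome could produce seed, so fertility would not prove that Rf(multi) is present.

The tester is harder to dismiss. Kotschyi cytoplasm combined with 1RS.1BL can also induce parthenogenesis, so some supposed F1s may be maternal haploids. These would be sterile whatever the pollen parent carried, and they would distort our floret comparison too. The shared translocation cannot establish paternity, and discarding twin seedlings would miss single haploids.

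So we should first check every seedling by flow cytometry or root-tip count, keeping those with 42 chromosomes and replacing those with 21 from spare sowings. On each of ten retained plants per cross, we bag two ears before anthesis and use another to record anther dehiscence and iodine staining of pollen. We then score grains in the two basal florets of each developed spikelet, divided by the florets examined, keeping the results separate for each plant. Bagging the pollen parents alongside confirms that our conditions allow selfing.

We class a parent as lacking working Rf(multi) when its verified F1s have indehiscent anthers, mostly abnormal pollen and essentially no bagged seed while the controls set well. Consistent partial or full set is recorded as restoration of unassigned origin. We can be fairly confident that all twelve will lack it, though the haploid frequency is unpredictable, and only verified hybrids should enter the floret comparison.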